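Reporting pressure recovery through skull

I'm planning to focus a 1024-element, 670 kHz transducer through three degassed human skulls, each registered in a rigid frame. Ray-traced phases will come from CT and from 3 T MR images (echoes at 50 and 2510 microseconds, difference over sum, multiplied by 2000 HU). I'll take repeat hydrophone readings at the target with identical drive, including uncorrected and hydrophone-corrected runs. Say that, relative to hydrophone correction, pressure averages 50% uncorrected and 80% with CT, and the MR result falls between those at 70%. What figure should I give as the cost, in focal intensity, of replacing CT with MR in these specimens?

I'm starting from pressures, and intensity goes as pressure squared. Relative to hydrophone correction, that gives me 25% uncorrected, 64% with CT and 49% with MR. Since the question is about replacing CT, I need CT as my denominator: 0.49/0.64 is about 0.77.

I wonder whether squaring averages could mislead me, since the mean square also includes the variance. A spread of ten percentage points between skulls would add only about 0.01 to each intensity, leaving the ratio almost unchanged. I'd square each skull's readings for the final report, but I expect much the same answer.

Could either correction shift the peak away from the hydrophone? It could, but pressure that misses the intended target is part of that method's cost, so the comparison holds for intensity at the target.

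I'd report that replacing CT with MR lowers intensity at the target by about 23% in these three specimens at identical drive. That is a fall from 64% to 49% of the hydrophone-corrected intensity, or 15 percentage points on that scale.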